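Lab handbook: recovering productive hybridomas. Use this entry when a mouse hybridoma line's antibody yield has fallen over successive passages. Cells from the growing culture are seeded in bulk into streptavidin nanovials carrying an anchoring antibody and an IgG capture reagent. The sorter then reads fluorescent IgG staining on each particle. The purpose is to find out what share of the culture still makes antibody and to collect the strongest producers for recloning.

1. Remove dead cells, wash and chill, to reduce antibody carryover and secretion.
2. **Before adding nanovials, give 250,000 cells in 50 µL unconjugated anti-mouse IgG at 25 µg/mL.** Ice alone leaves some release, which can permanently label non-producers' nanovials. The blocker must not recognize the coating antibodies.
3. Mix the unwashed cells with 350,000 nanovials for 30 seconds on ice. Add 1 mL of cold, biotin-free medium and allow an hour on ice for attachment.
4. **Rinse twice with 1 mL of cold buffer on a 20 µm strainer before warming.** Remaining blocker would compete for each cell's own antibody.
5. Recover the nanovials into warm medium and rotate at 10 rpm for **30 minutes** at 37 °C. Longer capture risks saturation, which makes average clones resemble the best. Slow lines may need more time, but run a time course first.
6. Stain on ice and sort the brightest occupied nanovials.
7. Validate each line with and without blocker, because this dose is borrowed from human B cells. Empty nanovials should dim while strong producers stay bright.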